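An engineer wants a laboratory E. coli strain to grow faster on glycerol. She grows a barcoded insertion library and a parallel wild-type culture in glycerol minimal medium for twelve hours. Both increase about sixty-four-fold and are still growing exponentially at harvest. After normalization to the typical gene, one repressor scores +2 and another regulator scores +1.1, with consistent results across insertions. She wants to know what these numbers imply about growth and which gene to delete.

Suppose a mutant doubles g times. Its cell count rises by 2^g, and its share of the reads changes by 2^g divided by the expansion of the whole pool. Taking log2 and subtracting the value for a typical mutant, which doubles g0 times, cancels the pool term:

fitness ≈ g − g0.

The mutant's average growth rate relative to the parent is therefore about

g/g0 = 1 + fitness/g0.

When the parent cannot use the substrate, g0 is near zero and this ratio is meaningless. A slow mutant can then accumulate a huge score over a long incubation while another repressor still restricts its pathway. That is when a double deletion deserves building alongside the singles.

Here the wild type expanded sixty-four-fold, so g0 = 6 and the pathway is already active. The leader completed about eight doublings, giving a relative rate of 1 + 2/6, or roughly a third faster. The runner-up is roughly a fifth faster.

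The usual choice follows. She should delete the top repressor in frame and verify the gain against wild type in replicated glycerol growth curves.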